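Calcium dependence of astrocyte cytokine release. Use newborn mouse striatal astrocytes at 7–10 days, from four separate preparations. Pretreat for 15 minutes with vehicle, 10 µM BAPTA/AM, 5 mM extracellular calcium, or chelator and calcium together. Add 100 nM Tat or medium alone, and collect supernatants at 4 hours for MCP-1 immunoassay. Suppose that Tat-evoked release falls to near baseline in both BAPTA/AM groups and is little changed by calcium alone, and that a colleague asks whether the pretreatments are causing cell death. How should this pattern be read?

Dead astrocytes would stop making MCP-1, so the colleague's question comes down to how much death would be needed, and how soon. To bring Tat-evoked release almost to baseline, the chelator would have to kill most of the culture early in the four hours, before much chemokine had accumulated. Losing a tenth of the cells would lower release by only roughly a tenth. BAPTA/AM at 10 µM is an ordinary loading concentration that astrocytes generally tolerate for a few hours, and toxicity is mainly a concern with higher doses or much longer exposures. Killing on the scale required would also be obvious as a rounded, detaching monolayer.

High calcium is an even weaker candidate, because cells given 5 mM calcium alone still respond almost normally to Tat. Release is also similarly low with the chelator whether or not calcium is added, so there is no sign of an additional effect from the combination. Cell death is therefore an implausible explanation for a fall this large.

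The pattern fits calcium buffering well. BAPTA trapped in the cytosol blunts the calcium rise that follows Tat, and extra calcium outside the cell need not overcome that buffering. The small effect of calcium alone suggests that normal medium already supplies enough. The result should be read as showing that Tat-evoked MCP-1 release depends on intracellular calcium signalling, and that raising extracellular calcium neither appreciably enhances release nor restores it after chelation.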